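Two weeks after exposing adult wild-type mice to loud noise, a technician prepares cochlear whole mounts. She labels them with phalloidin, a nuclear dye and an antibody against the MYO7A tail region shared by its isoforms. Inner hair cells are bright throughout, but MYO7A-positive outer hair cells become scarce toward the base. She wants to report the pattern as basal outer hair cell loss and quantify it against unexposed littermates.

**1. When can a Myo7a-based label leave healthy basal outer hair cells dark?**

This happens when the label is a transgene driven by the standard Myo7a promoter. That fragment follows the canonical isoform alone, which is nearly absent from basal outer hair cells. Their MYO7A probably arises from another start site, so labeling them genetically calls for a different promoter.

**2. Could that explain the technician's gaps?**

It could not. Her signal comes from an antibody that recognizes the isoforms together, and no promoter fragment is involved. Healthy basal outer hair cells stain with such an antibody. The ordinary reading, that cells have been lost, is appropriate, and she has no reason to change markers.

**3. How should she quantify the loss?**

She should count MYO7A-positive inner and outer hair cells separately over equal lengths of the apical, middle and basal turns, using the same imaging settings. As usual, missing nuclei and phalloidin-labeled scars confirm empty positions. For each turn, percentage loss is 100 × (1 − exposed count/unexposed count), with each mouse treated as one replicate.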